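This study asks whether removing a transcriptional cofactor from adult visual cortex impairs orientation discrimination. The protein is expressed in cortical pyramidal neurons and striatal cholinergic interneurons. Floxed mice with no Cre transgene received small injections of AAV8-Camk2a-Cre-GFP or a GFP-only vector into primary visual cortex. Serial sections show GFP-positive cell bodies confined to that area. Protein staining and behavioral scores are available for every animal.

**Scope of deletion.** Attribution to cortex becomes uncertain when Cre also reaches striatal cholinergic interneurons that express the gene, as happens with the inherited BAC Camk2a-iCre driver. Here Cre was supplied locally in adulthood, and transduction stayed within visual cortex. Striatal interneurons lie outside that area and send no axons into it. The standard analysis therefore applies, with no striatal reporter cross or correction.

**Knockout confirmation.** A scorer blind to treatment will count protein-positive nuclei per square millimeter in matched cortical sections and record the percentage of GFP-positive neurons retaining the protein. Sections will be averaged to give one value per mouse.

**Primary outcome.** Discrimination thresholds will be compared between vector groups using Welch's t-test, with the animal as the experimental unit. We will report the mean difference and its 95% confidence interval.

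**Interpretation.** Provided that protein loss is confirmed and the injected tissue is healthy, a higher threshold in the Cre group will be attributed to deletion in the transduced visual cortical neurons.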